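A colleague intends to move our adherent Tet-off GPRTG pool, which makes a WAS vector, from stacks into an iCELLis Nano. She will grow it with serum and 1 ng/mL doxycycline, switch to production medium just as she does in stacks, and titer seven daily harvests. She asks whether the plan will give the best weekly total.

Induce by perfusion alone, feeding doxycycline-free medium at about 0.16 mL/cm² per day without emptying the vessel. Draining and refilling suits stacks, but in a fixed bed it acts as a wash, which appears to favor early output at the expense of the week's total. Gradual dilution can yield roughly a quarter more over seven harvests, despite about a third less over the first three. These estimates are provisional, and comparing cumulative yields both ways would check them. Since she is harvesting all week, she should omit the exchange.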